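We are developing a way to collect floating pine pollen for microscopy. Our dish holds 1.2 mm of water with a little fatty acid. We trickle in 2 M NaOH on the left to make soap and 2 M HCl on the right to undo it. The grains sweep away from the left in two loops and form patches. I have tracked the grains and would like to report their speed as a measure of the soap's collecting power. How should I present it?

A quick speed figure could credit the soap with motion that the feeds produce anyway. Concentrated acid and base can drive paired loops at this depth without any soap, so movement away from the alkali does not establish surface tension as the cause.

Your most useful run is the same dish without fatty acid, with both feeds, depth and pumping rate unchanged. Average the velocity field over about two minutes in each condition. Then score patch formation separately, for example as the fraction of grains in groups. Pollen can clump unaided, so it needs this baseline too.

If the loops survive but the patches diminish, credit the fatty acid chemistry with gathering only. Compare speeds before ruling out an additional push.

Weigh known volumes of the feeds and estimate buoyant speed as Δρgh³/(48μL), using density difference Δρ, depth h, viscosity μ and dish width L. Buoyancy remains a candidate until you test it. Match feed and bath densities with an additive of little surface activity and see whether the loops weaken.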